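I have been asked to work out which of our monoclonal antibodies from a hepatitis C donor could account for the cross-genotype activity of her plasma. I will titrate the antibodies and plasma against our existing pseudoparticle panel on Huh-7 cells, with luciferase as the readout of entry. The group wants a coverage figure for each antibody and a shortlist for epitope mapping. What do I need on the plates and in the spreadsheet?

My instinct is to count the strains that give an IC50. But a curve that levels off below 50% never gives one, so real inhibition gets the same entry as no inhibition. This happens in HIV-1. In TZM-bl assays, the antibody CAP248-2B looks narrow by IC50, yet nearly matches its donor's plasma when scored at 20% inhibition. I can't assume that match for hepatitis C, so I need to read my own curves before cutting anything.

I'll run replicates, with an irrelevant antibody at identical concentrations and a few weak neutralizers. Plasma counts as positive when its ID50, the dilution that halves entry, is beyond 1:100.

Then I'll open every curve where the plasma is positive and the antibody has no IC50. One that is still climbing needs higher doses. One that is flat throughout but above the control needs lower doses, as I may have missed the rise. One that lies on the control stays resistant. One that rises and settles between 20% and 50%, well clear of the control, is activity my count would have lost.

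If I find those low plateaus, I'll rescore the entire panel at absolute IC20. That is the concentration that cuts entry by 20%, and I must make sure the software doesn't return 20% of the fitted maximum. Maximum inhibition, IC50 and IC80 go in adjacent columns. Being this near background, I won't trust a call where the irrelevant antibody also reaches 20%, and the weak neutralizers must stay narrow.

Next I'll compare the strains covered by antibody and plasma, and calculate Spearman's correlation between IC20 and reciprocal ID50. Tracking means overlapping calls and a strongly negative coefficient. That would suggest a shared target, though antibodies to another site could prefer the same strains.

If the curves approach full inhibition, I'll shortlist by IC50. Any low-plateau antibody that tracks the plasma goes on the list too, and I'll keep mapping other specificities.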